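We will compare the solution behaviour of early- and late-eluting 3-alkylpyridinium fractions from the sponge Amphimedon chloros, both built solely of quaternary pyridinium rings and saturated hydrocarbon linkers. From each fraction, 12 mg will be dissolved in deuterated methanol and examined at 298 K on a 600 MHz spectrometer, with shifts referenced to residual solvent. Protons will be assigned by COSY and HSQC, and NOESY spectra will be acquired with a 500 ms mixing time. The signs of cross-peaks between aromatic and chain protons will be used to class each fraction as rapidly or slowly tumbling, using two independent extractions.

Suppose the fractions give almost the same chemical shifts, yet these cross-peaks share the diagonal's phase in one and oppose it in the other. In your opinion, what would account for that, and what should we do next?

Each proton's shift reports its immediate surroundings, which are nearly identical in a short oligomer and a long chain of the same repeat. Its NOE reports how quickly it reorients, changing sign at a correlation time of roughly 0.3 ns at 600 MHz.

Chemical exchange also gives peaks with the diagonal's phase, but a ring proton would have to become a chain proton within 500 ms, and these carbon-bound protons have no such route. Spin diffusion could spread the peaks, but it already implies slow motion.

Your molecules will also sit at roughly 20 mg/ml, so association could make small ones tumble slowly. Methanol solvates the linkers reasonably well and the permanent charges repel, making that less likely than a difference in covalent size.

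I would read the same-phase fraction as slowly tumbling, most likely longer oligomers or polymers, and the opposite-phase fraction as small, rapidly tumbling molecules built from the same unit. Next, run DOSY on both, using residual solvent as a viscosity reference, and repeat after tenfold dilution. Persistently slower diffusion would support larger molecules, whereas convergence would indicate aggregation. Then use mass spectrometry to establish the repeat and size range, assigning charge states carefully because these polycations can give deceptively low m/z values.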